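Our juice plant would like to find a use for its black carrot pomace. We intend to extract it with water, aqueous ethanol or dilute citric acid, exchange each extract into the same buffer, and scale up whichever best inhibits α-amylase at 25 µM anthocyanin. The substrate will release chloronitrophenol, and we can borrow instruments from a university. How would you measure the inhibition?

Each process will deliver a different assortment of compounds into the very solution where you need to measure product. That matters for any indirect measurement, because the surroundings can change the conversion between reading and quantity. Background subtraction fixes an offset, but leaves a changed conversion in place.

With a plate reader at 405 nm, black carrot preparations can show more apparent chloronitrophenol release than really occurs, enough to cancel their inhibition. One untested idea is that companion compounds increase the product's absorbance, which enzyme-free blanks would miss. You might choose the wrong solvent, or decide that the pomace is worthless. Further cleanup is no guarantee, since HPLC isolates can do it too.

Because results differ from lab to lab, test your own extracts by both absorbance and reaction heat, and accept no optical null by itself. For the heat measurement, borrow an isothermal titration calorimeter. Bring about 1 mM substrate to 37 °C, alone or with extract at 100 µM anthocyanin, and add enzyme in a single injection to about 5 nM. Let each run finish, and confirm that total heats are similar. The rate is the starting substrate concentration times power, divided by total heat.

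Include a commercial reference inhibitor at the same concentration, and repeat at 25 µM so that dose can't explain a disagreement. If the plate reader misses inhibition that the calorimeter finds there, choose your process from the calorimetric rates.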